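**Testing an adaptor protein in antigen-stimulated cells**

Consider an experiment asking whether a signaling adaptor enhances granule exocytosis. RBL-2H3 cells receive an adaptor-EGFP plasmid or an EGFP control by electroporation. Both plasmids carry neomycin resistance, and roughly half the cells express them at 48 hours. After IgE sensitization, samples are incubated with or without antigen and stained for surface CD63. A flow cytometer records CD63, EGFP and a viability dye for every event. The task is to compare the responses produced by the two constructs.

Whether partial transfection matters depends on how the response is collected. In a bulk assay such as β-hexosaminidase release, untransfected cells contribute to the signal and shrink the apparent effect. Exposure to 0.6 mg/ml G418 during the second day after electroporation can then help by enriching transfectants. In the present design, EGFP and CD63 are recorded from the same cell. Transfectants are already identifiable, so selection would cost cells and add a drug exposure without being needed.

The standard gated analysis is appropriate. Apply compensation from single-color controls, exclude debris, doublets and dead cells, and set the EGFP boundary with mock-electroporated cells. Within the positive gate, use the unstimulated sample to define baseline CD63 staining. Calculate the antigen-induced increase in the CD63-positive fraction or in median fluorescence, and compare that increase between adaptor and control. Inspect the baselines too, since a construct may alter resting cells.

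Repeat the comparison in independent electroporations, which serve as the replicates. The resulting estimate already describes expressing cells and requires no adjustment for transfection efficiency.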